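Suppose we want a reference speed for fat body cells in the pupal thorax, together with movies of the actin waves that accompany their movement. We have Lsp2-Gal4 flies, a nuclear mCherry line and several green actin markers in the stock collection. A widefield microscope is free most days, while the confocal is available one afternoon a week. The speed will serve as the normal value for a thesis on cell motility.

Most people would pick GMA-GFP because it has been used in these cells, see convincing actin, and start tracking. But the signal comes from a protein binding the machinery of movement. What we observe is therefore v = v₀(1 + b), where v₀ is speed without the reporter and b is its fractional bias.

Pictures cannot supply b. Utrophin-GFP slows these cells and produces thick bundles and an unusually stable meshwork, whereas GMA-GFP alters speed without those warnings. Start with LifeAct-GFP, which does not significantly change speed here, and solve for b.

1. Obtain v₀ independently of actin labelling. Use Lsp2-Gal4 to express nuclear mCherry alone in one group and with LifeAct-GFP in another.
2. Film about 20 pupae per genotype by low-magnification widefield for three hours, beginning about 16 hours after puparium formation.
3. Use the thorax and 90-second intervals throughout, expecting about 3 µm/min. Abdominal cells are slower and longer intervals lower measured speed, so a mismatch would masquerade as bias.
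4. Track nuclei automatically in Z projections, keep tracks of at least 90 minutes, and correct errors.
5. Divide path length by duration and average within each pupa. The group means estimate v and v₀.
6. Calculate b = v/v₀ − 1, with a confidence interval using pupae as replicates. Judge it against the effects you care about, remembering that a real knockdown may change speed by only 15%.
7. On the confocal, image horizontally moving cells every 30 seconds for 20 minutes. Look for roughly two waves per cell, peaking at the rear, and a shifting meshwork over part of the cortex.

Accept the reference only if both the bias and the dynamics are satisfactory. The preference for LifeAct rests on particular transgenes at one stage and does not prove it inert, so repeat the check with any new tissue, driver, insertion or fluorophore.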